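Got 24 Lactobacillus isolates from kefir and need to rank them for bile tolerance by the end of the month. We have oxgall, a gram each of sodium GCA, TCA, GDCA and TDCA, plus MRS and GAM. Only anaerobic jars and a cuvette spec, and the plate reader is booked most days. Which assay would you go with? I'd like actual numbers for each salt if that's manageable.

I'd run agar dilution MICs on MRS. All 24 isolates fit on one plate, you get a number for each salt, and you need no reader. It also avoids the precipitates and gels that can spoil OD readings, especially with GDCA.

Make filter-sterilised 10% stocks and add them to MRS agar (pH 6.5) at 50°C, giving 0.025, 0.05, 0.1, 0.2, 0.4 and 0.8%. At 20 mL per plate, two independent runs use 0.63 g of each salt. Try oxgall first, at 0.15, 0.3, 0.6, 1.2 and 2.4%, to practise spotting.

Adjust overnight cultures to OD600 0.1 and spot 2 µL onto well-dried plates, including bile-free controls. Incubate in jars for 48 hours at 37°C, or 30°C for all if some dislike 37°C. The MIC is the lowest concentration preventing visible growth. White halos suggest bile salt hydrolase activity, so note them separately.

Rank by average position across the salts, treating single dilution differences as ties. GDCA will probably separate isolates best, while many may outgrow the top TCA concentration, which you report as above 0.8%.

To break ties, or if survival matters more than growth, count your best five or six before and after three hours in MRS with 0.3% oxgall.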